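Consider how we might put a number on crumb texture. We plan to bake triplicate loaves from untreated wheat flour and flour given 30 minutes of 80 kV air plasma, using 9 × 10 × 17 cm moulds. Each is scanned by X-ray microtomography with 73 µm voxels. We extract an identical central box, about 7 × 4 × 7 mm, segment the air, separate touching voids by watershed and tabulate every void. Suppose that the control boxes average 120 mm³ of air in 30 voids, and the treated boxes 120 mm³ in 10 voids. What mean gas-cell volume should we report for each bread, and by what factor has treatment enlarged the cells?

Dividing air volume by void count gives 4 mm³ for the control and 12 mm³ for the treated bread, an apparent threefold increase. These are cell volumes only if the voids are mostly whole. Their equivalent spherical diameters are about 2.0 and 2.8 mm, in a box just 4 mm thick. Even at those sizes, a cell centred in the box has only about a 26% or 10% chance, respectively, of avoiding every face. Most tabulated voids are therefore fragments, each counted as a complete cell.

The size of this bias can be roughly estimated by assuming equal spheres. A sphere of radius r intersects the box whenever its centre lies within r of it, a region with volume of about 196 + 210r + 57r² + 4.2r³ mm³. The expected count is that volume multiplied by the air fraction, 120/196 or 61%, and divided by the volume of one cell. Matching 30 voids gives cells about 2.9 mm across, or 13 mm³. Matching 10 gives cells about 5.2 mm across, or 74 mm³, wider than the box is thick. The ratio becomes nearly six, so the bias does not cancel between breads. Real cells are irregular and vary in size, making these figures illustrative. Discarding boundary voids would not help, because it preferentially retains small cells.

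Watershed splitting could also alter the counts, particularly where walls are thinner than the 73 µm voxels, but perfect segmentation would still leave the truncation.

Neither true mean volume nor the enlargement factor can be reported reliably from these boxes. The data support equal local porosity and a coarser treated crumb, but 4 and 12 mm³ are substantial underestimates, and threefold probably understates the enlargement. The scans should be reanalysed using regions several centimetres on each side, away from the crust, with an unbiased counting frame and each selected cell measured in full.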